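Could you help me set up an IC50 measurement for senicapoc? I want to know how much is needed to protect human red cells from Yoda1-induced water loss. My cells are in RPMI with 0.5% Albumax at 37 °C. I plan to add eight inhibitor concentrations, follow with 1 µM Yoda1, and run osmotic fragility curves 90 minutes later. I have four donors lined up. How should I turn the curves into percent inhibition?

Change the endpoint first, because at 90 minutes you will probably have no shift to inhibit. In your medium, 1 µM Yoda1 leaves fragility looking like vehicle for around 3 hours, and dehydration emerges at about 6. The familiar half-hour response occurs in saline with 2 mM calcium.

Begin with Yoda1 and vehicle alone, collecting each donor's cells at 0.5, 3, 6 and 24 hours. This pilot matters because the onset is not firmly established. Include a 30-minute treatment in that calcium-containing saline to show that your stock works.

Fit each curve for C50, the tonicity at half-maximal lysis. Choose a late time when Yoda1 lowers C50 well beyond replicate scatter. That may be 24 hours, since 6 marks only first detection. Confirm water loss from wet and dry pellet masses.

Run the inhibitor series at that time, including senicapoc-only controls. Calculate percent inhibition as 100 × [C50(Yoda1 + senicapoc) − C50(Yoda1)]/[C50(vehicle) − C50(Yoda1)], and fit it against log concentration. At 90 minutes, that denominator would be near zero and your IC50 would mostly reflect noise.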